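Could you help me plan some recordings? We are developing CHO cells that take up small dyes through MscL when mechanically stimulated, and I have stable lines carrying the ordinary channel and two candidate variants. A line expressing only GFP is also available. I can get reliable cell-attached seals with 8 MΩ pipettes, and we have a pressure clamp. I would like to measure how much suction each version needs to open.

Build the experiment around stimulating each patch repeatedly. A fresh patch may give only small bursts, called partial responses, at much the same pressure whichever variant it contains. Differences may show only once full responses develop, with larger, cleaner currents and prompt closure.

1. Keep your pipettes matched, and use pilot cells to fix ramp rate, rest period and maximum repetitions. Ten is a sensible first guess.
2. Pull to around 150 mmHg, even if flickering starts, then release. Repeat after recovery, aiming for several full responses.
3. Mask line and pressure while sorting traces by shape. Drop those with lingering current.
4. Measure pressure at current onset, and compare lines using each cell's average for full responses alone.
5. List partial thresholds, conversion cycles and the proportion of patches that never convert. Those patches contribute no full threshold.
6. Treat the GFP line identically to check that repetition itself produces no similar current.

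This advice rests on limited work in neurons, so check that your full thresholds stabilize and agree with excised CHO patches. Keep the early responses too, because they may better predict uptake by previously unstimulated cells.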